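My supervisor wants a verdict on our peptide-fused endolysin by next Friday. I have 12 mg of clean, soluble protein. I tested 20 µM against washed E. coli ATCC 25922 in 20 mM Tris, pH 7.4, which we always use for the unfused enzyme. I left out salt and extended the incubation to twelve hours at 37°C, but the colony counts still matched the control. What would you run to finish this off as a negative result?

I would run four conditions side by side: 20 mM Tris at pH 7.4 and 8.0, and 20 mM HEPES at those same values. Even twelve hours in your present buffer can miss an enzyme that removes several logs in one of the others. The unfused protein is an unreliable guide, and there is too little evidence to name a universally good buffer.

Adjust each solution at 37°C, because Tris becomes less alkaline as it warms. Keep your dose, use around a million CFU/mL, and set up a matching tube with storage buffer alone for every condition. Keep carried-over salt low. Withdraw samples at 0, 1, 3, 6 and 12 hours, neutralize them and count colonies. Work out log10(control CFU/treated CFU) wherever the control survives, putting in the detection limit when nothing grows.

Decide now that one log, reproduced in three independent cultures, counts as killing. If you reach it, tell your supervisor the fusion is conditionally active, with dose titration and application tests to follow. Otherwise, report no detectable killing and list what you tried.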